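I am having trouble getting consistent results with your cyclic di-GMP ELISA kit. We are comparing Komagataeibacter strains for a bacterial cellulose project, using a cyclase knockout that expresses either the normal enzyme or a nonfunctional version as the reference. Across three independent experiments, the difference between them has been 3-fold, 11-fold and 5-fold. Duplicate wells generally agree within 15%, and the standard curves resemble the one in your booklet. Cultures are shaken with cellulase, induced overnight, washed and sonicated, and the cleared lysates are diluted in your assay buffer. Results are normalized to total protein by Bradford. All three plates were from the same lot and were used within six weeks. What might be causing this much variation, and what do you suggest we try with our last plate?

The likeliest cause is a low, unstable reference value. Near the assay's detection limit, small absolute differences produce large swings in fold change. Your curves and duplicates suggest the plates are working.

First, compare each strain's raw concentrations across experiments.

1. If mainly the reference varies, check whether it falls outside roughly 20 to 80% of maximum binding, and dilute less if it is too weak. In range or not, the inactive enzyme may itself push c-di-GMP below the knockout's baseline and inflate your ratios. This doesn't happen in every strain, so check whether it reads lower than the knockout carrying an induced empty vector.
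2. If the active strain varies, suspect overnight induction. Match starting density, induction time and harvest density, and check expression and pH.
3. If both vary, suspect turnover during washing and sonication. Pellet quickly in the cold, extract in 40:40:20 acetonitrile, methanol and water, then clear, dry completely and redissolve in assay buffer. Measure protein in a parallel, well-washed pellet, since cellulase contributes to Bradford readings.

If your plate has removable strips, use a few to test twofold dilutions and spike recovery, aiming for 80 to 120%. Then run three independent cultures per strain together, including the empty vector as your baseline, at two dilutions in duplicate, with fresh standards.

Report pmol per mg, without calculating ratios from out-of-range values, and give nondetects as upper bounds. Freeze half of each extract for LC-MS/MS in case recovery is poor or the reference remains too low.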